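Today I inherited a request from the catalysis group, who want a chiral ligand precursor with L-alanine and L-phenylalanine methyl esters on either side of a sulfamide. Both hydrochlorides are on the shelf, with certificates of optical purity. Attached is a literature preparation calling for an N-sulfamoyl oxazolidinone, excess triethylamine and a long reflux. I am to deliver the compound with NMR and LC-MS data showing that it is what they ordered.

Those certificates only cover what goes into the flask. Refluxing with base could reversibly remove the α-protons, even under published conditions. For independent inversion of fractions p and q, I would get p(1−q) + q(1−p) of the wrong diastereomer, so 10% at each centre means 18%. Its mass would match, and I could not count on a quick cleanup to remove it. I will go through the sulfamoyl chloride, so that base never meets a hot mixture.

First, I will heat the alanine ester hydrochloride, about 2 M in acetonitrile, with 3.3 equivalents of sulfuryl chloride for 24 hours, between 60 °C and reflux. No base goes in. This needs the hood and a trap for acidic gases.

Next, I will evaporate, stir the residue in ether for an hour, filter and concentrate the filtrate. I can budget for roughly 80% yield and use it crude.

Then I will make it about 0.14 M in dichloromethane, add 1.1 equivalents of the phenylalanine salt and cool in ice. Triethylamine goes in last. I can start with 1.3 equivalents, but full neutralization takes about 2.1, so if conversion stalls I will chill again and top up.

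After 30 minutes at room temperature, I will wash with 1 M hydrochloric acid and brine, set aside a crude sample and chromatograph the rest.

In both samples I will look for close pairs of α, β and carbonyl carbon signals, allowing that some may overlap. A second set must not get written off as dirt. The ratio will come from resolved methoxy or NH protons, or HPLC, with a spike made from D-phenylalanine ester to demonstrate separation. LC-MS will tell symmetrical byproducts from epimers, and chiral HPLC will give enantiomeric purity.

The evidence for scrambling is narrow, concerns other amino esters and leaves the cause unproven. I will claim only the purity I measure.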